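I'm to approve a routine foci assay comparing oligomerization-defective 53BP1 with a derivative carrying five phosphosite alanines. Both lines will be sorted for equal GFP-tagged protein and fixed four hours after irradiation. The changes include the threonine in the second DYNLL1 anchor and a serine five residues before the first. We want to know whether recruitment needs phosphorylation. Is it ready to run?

Unequal expression is the usual worry, but sorting covers that. What bothers me is editing residues that another protein touches. Shared parts fail together, and the intended target takes all the blame. Depleting Sec22b to stop one delivery route in immune cells can also remove endosomes, possibly by misrouting, so the route may be overrated.

My unintended casualty would be DYNLL1 binding. Without oligomerization to compensate, I'd lose nearly all foci and credit phosphorylation.

So it isn't ready. That serine substitution weakens binding despite sparing the anchor, probably directly, and the threonine substitution adds to it. I'll restrict the main mutant to sites outside both footprints, protecting each anchor, at least five residues upstream and a little downstream. Then I'll test serine, threonine and double mutants for binding and foci, beside the parent and an anchor-disabled control.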